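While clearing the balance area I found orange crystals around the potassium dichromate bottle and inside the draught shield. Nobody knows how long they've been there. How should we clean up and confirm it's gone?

Treat the crystals as potassium dichromate and remove them by damp wiping. It is a carcinogen and sensitiser, so don't brush it or use an ordinary vacuum. Close off the balance and tell your safety officer, since earlier users may have been exposed. A trained person can handle a light scattering, but leave widespread powder to the safety team.

Wear a lab coat, goggles and double nitrile gloves, then work in this order:

- Unplug the balance. Check the bottle for cracks or a loose cap, wipe it and put it in a secondary container.
- Lift the crystals with water-dampened wipes, working inwards and using each wipe once. Keep liquid out of the opening under the pan.
- Wash the pan and removable shield panels in a tray with mild detergent, collecting the washings.
- Wipe surfaces with fresh ascorbic acid solution, about 5%, to reduce remaining traces to Cr(III). Allow five to ten minutes, then wipe with detergent and twice with water. Avoid bleach, which can regenerate Cr(VI).
- Send wipes, gloves and washings for hazardous chromium waste disposal. Include the balance brush, which has probably been spreading it.

To confirm, use diphenylcarbazide Cr(VI) test swabs on the pan support, shield tracks, keypad, bench, bottle shelf and floor. Violet means you need to clean again. Leftover ascorbate can cause false negatives, so rinse well first, then touch a negative swab to dilute Cr(VI) standard to check that it still turns violet. If you need a documented figure or use the balance for trace metal work, send 10 × 10 cm wipe samples and a blank for analysis.

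Once it tests clean, wipe off any reagent, let the balance dry and check its calibration. If crystals have entered the mechanism, label it as contaminated and arrange servicing.

Log the incident and refer anyone with a rash, sores or airway irritation to occupational health. In future, tare a capped vial, fill it in the fume hood and weigh it closed.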